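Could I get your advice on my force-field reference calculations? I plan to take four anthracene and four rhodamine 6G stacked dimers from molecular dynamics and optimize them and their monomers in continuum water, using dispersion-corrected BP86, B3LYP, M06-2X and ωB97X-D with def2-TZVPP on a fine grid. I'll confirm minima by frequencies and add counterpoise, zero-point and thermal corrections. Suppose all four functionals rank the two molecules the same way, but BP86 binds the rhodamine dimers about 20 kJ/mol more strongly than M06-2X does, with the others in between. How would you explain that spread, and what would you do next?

A gap of that size is plausible for such a large stacked contact, and I would look first at dispersion. BP86 relies heavily on its added pairwise correction, and that combination tends to overbind large π systems. M06-2X captures medium-range attraction within the functional and receives only a small correction. Modest differences per atom pair readily add up to 20 kJ/mol across two rhodamines.

Delocalization error is another candidate, since BP86 has no exact exchange and the dye is charged. However, two identical closed-shell cations have little drive for net charge transfer, so I would expect it to be secondary. Basis-set superposition is unlikely to explain the gap with def2-TZVPP and counterpoise correction. Different optimized geometries and soft vibrational modes could contribute several kJ/mol, which is worth separating out, but they leave the electronic explanation the likeliest.

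I would read the result as ordinary functional dependence, mainly in dispersion, with BP86 probably overbinding. The shared ranking is credible within your solvent model, while the absolute rhodamine binding remains uncertain. Next, run all four functionals on identical geometries, tabulating the electronic, dispersion, solvation and thermal terms separately, with quasi-harmonic treatment of the low modes. Check whether adding three-body dispersion narrows the gap. Then benchmark one or two dimers, truncated if necessary, against DLPNO-CCSD(T) with tight thresholds and basis extrapolation. Use the closest functional as your reference, comparing its gas-phase interaction energies with the force field at the same geometries.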